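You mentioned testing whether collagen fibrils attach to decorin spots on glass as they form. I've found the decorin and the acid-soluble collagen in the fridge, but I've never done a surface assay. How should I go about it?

I'd spot the decorin, block the glass, and assemble dilute collagen over it, with a parallel well receiving preformed fibrils. Collagen can adsorb and grow fibrils even on blocked glass, so check your blanks before using much decorin.

Put 1 µl spots of decorin at 10, 30 and 100 µg/ml in PBS on clean glass-bottomed wells, marking their positions underneath. Include BSA spots and a well without decorin. Leave them overnight at 4°C in a humid box, rinse, block with 1% BSA for an hour at 37°C, and wash three times with PBS. Never let them dry.

On ice, mix the collagen with water and a tenth of the final volume of 10× PBS, then bring it to pH 7.4 with dilute NaOH. Aim for 0.05 to 0.1 mg/ml to avoid a gel. Add it immediately and incubate separate wells at 37°C for 30, 60 and 120 minutes. Make the preformed fibrils by warming the same mixture for a few hours beforehand, and transfer them with a cut tip.

Wash gently with warm PBS, since young fibrils can dissolve in the cold, and fix in 4% formaldehyde for 15 minutes. Image by confocal reflection or DIC, or use a collagen antibody if the fibrils are too fine. Compare coverage inside and outside at least three spots per condition, on three separate days. Enrichment only with assembling collagen suggests capture of monomers or early fibrils.

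If fibrils are everywhere, halve the collagen, try casein, or use a face-down coverslip on spacers to exclude settling. If there are none, check that the mixture gains turbidity at 313 nm and immunostain a spot for decorin. Use epoxy-coated glass if it has washed off.

Before starting, read the decorin label. Carrier BSA will compete for the glass, and Tris will interfere with epoxy coupling.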